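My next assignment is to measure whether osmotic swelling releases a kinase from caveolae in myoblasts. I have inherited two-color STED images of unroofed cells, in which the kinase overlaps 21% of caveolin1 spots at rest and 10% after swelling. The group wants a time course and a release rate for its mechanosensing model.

Before fitting anything, I need evidence that the kinase starts on caveolae. Protein on neighboring clathrin coats could give this overlap, pass randomization, and decline when swelling changes those coats.

I will co-stain clathrin at every time point and score caveolae singly for kinase within about 75 nm. I will separate out those over 100–150 nm from clathrin edges, varying that untested threshold. If their resting occupancy beats chance and a clathrin-associated dynamin2 reference, I can fit its decline. Otherwise, I cannot call this caveolar release.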